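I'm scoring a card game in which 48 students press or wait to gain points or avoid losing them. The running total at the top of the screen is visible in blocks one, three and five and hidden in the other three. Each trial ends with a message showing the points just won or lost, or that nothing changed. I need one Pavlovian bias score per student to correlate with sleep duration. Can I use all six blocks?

Yes, you can. Pooling becomes misleading when some blocks withhold trial outcomes, because people may then press less for loss cues, raising measured bias even as accuracy improves. Your students saw the result of every choice. Hiding the total left that link between action and consequence intact.

Compute each student's four accuracies across all six blocks, then take (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Plot that score against sleep duration, and report the correlation with its confidence interval alongside the four condition means.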